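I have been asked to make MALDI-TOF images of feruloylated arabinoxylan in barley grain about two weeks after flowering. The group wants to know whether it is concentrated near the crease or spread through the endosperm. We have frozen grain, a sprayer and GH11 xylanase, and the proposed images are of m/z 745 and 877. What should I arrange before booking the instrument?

I need acetylxylan esterase as well. Young wheat, in the cultivar for which this is known, shows its faint feruloylated peaks after both enzymes but not recognisably after xylanase alone. That makes barley worth checking. If it releases acetylated oligomers at 743 and 875, my pictures could just be maps of their M+2 isotopes.

I'll spray neighbouring sections with 4.6 U/mL xylanase, adding Orpinomyces CE6 to one, and hold them for 3 h at 40 °C in a saturated chamber. If the plain digest has 42 Da ladders, I'll increase the CE6 until they clear, then see whether 745 and 877 persist in the mean spectrum. Should they go too, I can't claim ferulate, and I'll test for ferulate stripping on mature grain.

Even surviving peaks may be too feeble to image, so I must inspect individual pixels. The plain digest will be my record of acetylation. I'll order the esterase, book a paired pilot, and promise only crease and endosperm averages for now.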